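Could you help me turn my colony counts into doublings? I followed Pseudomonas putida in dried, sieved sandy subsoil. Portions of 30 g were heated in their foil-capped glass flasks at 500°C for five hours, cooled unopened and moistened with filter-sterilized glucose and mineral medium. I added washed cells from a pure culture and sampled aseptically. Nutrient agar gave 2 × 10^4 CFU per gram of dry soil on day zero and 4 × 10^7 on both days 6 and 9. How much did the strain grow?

Your strain went through about eleven net doublings, and you can use the nutrient agar counts as they stand.

Total counts become misleading when soil organisms outlast the treatment and multiply once water is added. That can happen in dry soil given only gamma irradiation, even at a high dose. Your soil, however, spent five hours at 500°C, which destroys both cells and spores, and it stayed in the same covered flasks afterward. There were no residents left to regrow, so you have no reason to add an autoclave cycle or identify colonies on their account.

Divide the final count by the count recovered on day zero and take the logarithm to base two. Both are already expressed per gram of dry soil, so the calculation is log2(4 × 10^7 / (2 × 10^4)) = log2(2,000), or about 11.0. Do this for each flask and report the mean and spread. Call the doublings net, since some cells may have died along the way. The matching later counts indicate a plateau by day 6.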